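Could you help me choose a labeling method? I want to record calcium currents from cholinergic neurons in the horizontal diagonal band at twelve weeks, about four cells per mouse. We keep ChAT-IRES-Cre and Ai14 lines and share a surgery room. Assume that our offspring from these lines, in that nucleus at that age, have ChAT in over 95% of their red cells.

Breeding in a reporter gives you a history of Cre expression, which misleads when cells that once expressed the driver have a different adult identity. Vgat-IRES-Cre crosses, for instance, can light up most cholinergic neurons here. For that driver I'd inject adults with about 30 nl of Cre-dependent AAV and patch four weeks later.

For history to mislead you, though, an appreciable share of your red cells would have to be noncholinergic, and your figure excludes that at the relevant place and age. It's typical of ChAT crosses, which generally do as well as virus. Labs get mixed results, so check that the figure refers to ChAT staining in your own colony. Then use the cross, give each mouse the usual inspection for obvious off-target expression, and patch the red cells.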